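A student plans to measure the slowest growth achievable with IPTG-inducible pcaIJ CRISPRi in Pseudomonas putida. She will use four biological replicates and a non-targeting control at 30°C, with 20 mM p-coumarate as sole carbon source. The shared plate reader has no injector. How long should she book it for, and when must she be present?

The timetable depends on how long a growth-limiting treatment acts before its effect is judged. During that interval, individuals that elude it gain ground, so extra exposure may buy nothing. In yeast, days of Cas9 cutting yield about as many alterations per survivor as a brief pulse, probably because survivors lose Cas9 along the way.

Here, incomplete repression could provide the escape without any gene loss. Adding IPTG at setup and walking away may let the least repressed cells populate the wells. Although that explanation remains unproven, all four replicates could agree on an understated effect.

Expect roughly a threefold slowdown from induction at inoculation, against fivefold from induction in early exponential growth. She should therefore book at least 24 hours, inoculate early in the morning, and watch the curves through the afternoon. Linear growth in ln(OD) may begin around eight or nine hours, but lag varies. At that point she should add IPTG to 0.25 mM by hand, provided that more than three doublings remain, and leave the reader running overnight to capture the minimum about seven hours later.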